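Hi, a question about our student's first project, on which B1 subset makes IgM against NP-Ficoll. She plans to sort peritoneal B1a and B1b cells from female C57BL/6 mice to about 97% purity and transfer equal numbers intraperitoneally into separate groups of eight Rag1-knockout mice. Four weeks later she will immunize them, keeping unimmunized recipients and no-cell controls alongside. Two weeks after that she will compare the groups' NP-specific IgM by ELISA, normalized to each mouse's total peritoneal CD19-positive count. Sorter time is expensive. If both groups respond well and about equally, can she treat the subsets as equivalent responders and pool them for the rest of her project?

Her controls handle the simple problems. Rag1-knockout mice make no antibody of their own, the no-cell group establishes assay background, and unimmunized recipients reveal spontaneous NP-binding IgM. The lack of T cells is acceptable because NP-Ficoll is a T-independent antigen.

The harder issue is whether the groups still differ as intended after six weeks. At 97% purity, up to 3% of each graft could be the other subset. B1 cells expand in an empty host, and immunization then selectively expands the rare NP-reactive clones. A small B1b contaminant in the B1a graft could therefore supply much of its antibody, especially since B1b cells are known to respond well to this kind of antigen. Equal titers might seem to exclude a thirtyfold smaller starting population, but only if output stays proportional to input. Weeks of expansion toward a ceiling can erase much of that difference, although results are mixed across labs on whether B1a recipients actually acquire a sizable B1b population and match the B1b group's response. Unimmunized recipients won't expose this, because the contaminant's response also requires antigen.

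Dividing by total peritoneal CD19-positive cells doesn't help, since that count includes both subsets. It is also affected by the treatment. Activated B1 cells can proliferate, leave the cavity and secrete antibody from the spleen, and the subsets need not do so equally. A group that loses more peritoneal cells would look more productive per cell, so matching ratios could conceal different responses.

I would therefore not let her pool on that result, because there is a substantial risk that it would look the same even if only one subset responded well. She should add a group receiving only the contaminating dose of B1b cells, about 3% of the full number, which costs very little sorter time. If that group approaches the B1a group's titer, the apparent B1a response cannot safely be assigned to B1a cells. She should also compare unnormalized titers, reporting cell recovery separately. Unless the responses still match and the low-dose group falls well short, she should keep the subsets separate.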